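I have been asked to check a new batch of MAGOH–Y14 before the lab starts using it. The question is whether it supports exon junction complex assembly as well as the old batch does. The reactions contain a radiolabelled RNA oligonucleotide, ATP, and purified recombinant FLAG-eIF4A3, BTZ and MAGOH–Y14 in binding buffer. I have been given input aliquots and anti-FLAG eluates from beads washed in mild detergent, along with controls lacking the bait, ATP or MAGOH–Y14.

Could eIF4A3 bring down this RNA just by riding on something else? That happens in splicing extracts, where it associates with spliceosomes even if the RNA has no room for an exon junction complex. In that setting I would include 1% Empigen BB during binding and washing. The detergent removes loosely recruited eIF4A3, while the clamp locked by MAGOH–Y14 stays on without crosslinking.

These tubes, however, contain only purified proteins and an oligonucleotide. There are no spliceosomes to bridge the bait to the label, so the mild washes are suitable and I can use the eluates I have.

I will digest them with proteinase K, extract the RNA and run it beside the inputs. For each batch, I will subtract the no-bait signal, divide by the input signal and multiply by the fraction of input loaded. Recovery should depend on both ATP and MAGOH–Y14, which the omission controls will tell me. If it does, and the batches agree within the scatter of repeat reactions, I will release the new one.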